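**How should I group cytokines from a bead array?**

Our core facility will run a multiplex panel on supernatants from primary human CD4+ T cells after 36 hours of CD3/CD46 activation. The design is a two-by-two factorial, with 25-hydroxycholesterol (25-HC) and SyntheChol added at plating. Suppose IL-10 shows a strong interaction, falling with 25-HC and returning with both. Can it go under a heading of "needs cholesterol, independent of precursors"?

That heading would dismiss precursors on the assumption that their synthesis genes were still repressed. In T cells treated this way, cholesterol brings back the SREBP-2 target transcripts that 25-HC suppresses, as well as IL-10. An interaction term cannot distinguish bypassing a block from removing it.

Keep the pellets from all four groups and run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7, relative to 18S and each donor's vehicle. Expect the combination to restore expression. Then label IL-10 "restored together with SREBP-2 targets", and schedule carrier-only and statin-plus-cholesterol tests before assigning it a metabolite.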